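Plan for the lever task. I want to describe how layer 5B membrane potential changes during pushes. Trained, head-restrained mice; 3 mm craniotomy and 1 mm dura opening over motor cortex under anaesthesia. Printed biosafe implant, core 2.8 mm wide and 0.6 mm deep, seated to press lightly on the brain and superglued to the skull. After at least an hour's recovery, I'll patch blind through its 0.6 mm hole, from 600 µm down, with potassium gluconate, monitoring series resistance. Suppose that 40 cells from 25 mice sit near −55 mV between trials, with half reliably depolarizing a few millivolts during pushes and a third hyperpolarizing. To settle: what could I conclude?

I first want to know what that −55 mV is measured against. I zero the pipette in external solution, where potassium gluconate creates a liquid junction potential that largely disappears after break-in. That error doesn't cancel in the absolute voltage, so an uncorrected −55 mV would really be roughly −65 to −70 mV. It does cancel when I subtract a cell's baseline from its voltage during a push, because the offset is the same seconds apart. Slow electrode drift mostly drops out in the same way.

Movement is different, because it happens precisely during pushes and wouldn't subtract away. Could it produce a few millivolts? The implant is there to restrain the brain, and with little or no injected current, changes in series resistance cause almost no voltage error. A disturbed seal could depolarize a cell, but I would expect abrupt, irregular shifts and deteriorating recordings. Reliable responses that return to baseline, with opposite signs in different cells, would be hard to explain that way, particularly if some begin before the lever moves.

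I also wonder whether pressure from the implant or lingering anaesthetic makes this cortex unrepresentative. Either could shift excitability somewhat, and compression could blur my depth estimate. But the contact is light, the cells lie at least 600 µm down, and the mice have recovered enough to perform a trained task. Both conditions are also present between trials, so neither is likely to create push-locked responses. A few recovered cell fills would confirm the layer.

I could therefore conclude that neurons at layer 5B depths are modulated in both directions during pushes, with about 20 of my 40 cells depolarizing and about 13 hyperpolarizing. I would report those proportions as approximate and state whether the baseline was junction-corrected. The description stands, although it wouldn't establish that these changes drive the push, or whether hyperpolarization reflects added inhibition or withdrawn excitation.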